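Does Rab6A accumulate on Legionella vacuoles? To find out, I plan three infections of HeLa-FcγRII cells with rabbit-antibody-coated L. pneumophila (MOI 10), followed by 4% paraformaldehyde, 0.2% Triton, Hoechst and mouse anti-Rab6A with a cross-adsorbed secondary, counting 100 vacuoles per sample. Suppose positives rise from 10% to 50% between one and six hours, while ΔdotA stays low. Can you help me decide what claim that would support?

Because your bacteria carry rabbit IgG, the first thing to consider is whether the secondary could outline them without any Rab6A present. Cross-adsorption against rabbit IgG should make that small, as should be any capture of staining antibodies by fixed FcγRII. To explain your result, either background would also have to grow with time and spare ΔdotA, whereas both strains have the same coat and entry receptor, and both are most evident early.

Rab6A is also bright at the Golgi, so vacuoles moving towards the nucleus could appear positive through overlap. That would have to affect about four in ten vacuoles to produce your rise, which is unlikely if a positive means staining that follows the vacuole outline. Little bacterial replication has occurred by six hours, so vacuole enlargement should add little overlap.

You could reasonably claim that endogenous Rab6A accumulates at Legionella vacuoles in a Dot/Icm-dependent manner in these cells, with detectable association rising from about 10% at one hour to 50% at six. This would not establish that an effector binds Rab6A directly, or that Rab6A is needed for replication.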